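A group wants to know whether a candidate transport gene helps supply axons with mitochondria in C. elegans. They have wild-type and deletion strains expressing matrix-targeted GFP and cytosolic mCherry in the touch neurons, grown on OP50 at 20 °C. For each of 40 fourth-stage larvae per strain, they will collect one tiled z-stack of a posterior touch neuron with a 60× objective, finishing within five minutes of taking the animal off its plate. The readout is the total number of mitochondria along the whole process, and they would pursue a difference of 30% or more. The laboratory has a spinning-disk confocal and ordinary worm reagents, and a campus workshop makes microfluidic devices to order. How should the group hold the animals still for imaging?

The measurement is a single count, so the restraint needs to keep a larva still for a tiled stack without changing the number of resolvable mitochondria within five minutes. An anesthetic that slowed transport would matter for velocities, but the total along the process has accumulated over many hours, and most axonal mitochondria are stationary at any moment. A brief pause in delivery is very unlikely to approach a 30% difference. That removes the main argument for a custom microfluidic device.

Counts could change faster if existing mitochondria split. Sodium azide immobilizes worms by inhibiting respiration, so it carries a risk of fragmentation and altered matrix pH, and there is no reason to accept that here. Levamisole instead activates nicotinic receptors, chiefly on body wall muscle, and has no comparable direct action on respiration at ordinary brief exposures. The resulting contraction shortens the animal slightly, which could affect a density per micrometer but should leave a whole-process total intact.

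The mount also presses on the animal, and these neurons are mechanosensory. Strong compression or drying could injure them, but a hydrated pad under a gently placed coverslip for a few minutes should do neither, and cytosolic mCherry already shows whether the process is intact. Time off food is too short for starvation to be a serious concern, and one spinning-disk stack delivers little light. The deletion might change how quickly paralysis begins, but that should not change the count once the animal is still.

With high confidence, the ordinary mount is sufficient. The group should use levamisole in M9 on a fresh agarose pad under a coverslip, with typical values of 5 to 10 mM drug and 2 to 5% agarose, and image both strains within the planned five minutes.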